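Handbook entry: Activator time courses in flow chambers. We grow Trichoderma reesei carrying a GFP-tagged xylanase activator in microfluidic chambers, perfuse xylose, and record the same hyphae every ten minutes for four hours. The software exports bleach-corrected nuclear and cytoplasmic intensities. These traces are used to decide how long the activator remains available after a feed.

Pair these recordings with Western blots. GFP can outlast its degraded partner and apparently stay in this fungus's nuclei, so a flat trace with dark cytoplasm can conceal activator loss.

1. Confirm that the fusion complements a deletion strain, since tags can impair function.
2. Freeze mycelium at each reported time. Chambers yield little, so use parallel cultures and image those too, making pictures and extracts comparable.
3. Extract cold with protease inhibitors, alongside a stable fusion to reveal handling damage.
4. Probe about 20 µg per lane with anti-GFP, keeping everything down to free GFP at 27 kDa. Untagged and lightly loaded GFP-only controls identify the bands.
5. Divide the unsaturated full-length signal by the sum of all GFP-specific bands. If this fraction stays high, the traces are a reasonable proxy. If it falls, report the loading-normalized full-length band, because fragments may be supplying the light.
6. Blot nuclear fractions for specifically nuclear amounts, since whole-cell extracts lose location.

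Nuclear retention is inferred and the error's size is unknown, so test every fusion.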